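Read hastily, a protein's fluorescence can put a buried tryptophan on the surface. Excitation at 295 nm is supposed to select that residue alone, but near pH 8 some proteins add overlapping emission, probably from ionized tyrosines, which shifts the spectrum.

Drug tests on red fluorescent parasites inside host cells can mislead similarly. Some plant flavonols add light, probably from compound retained in the cells, so killed parasites seem to have survived. In each case, two sources feed one channel and one gets all the credit.

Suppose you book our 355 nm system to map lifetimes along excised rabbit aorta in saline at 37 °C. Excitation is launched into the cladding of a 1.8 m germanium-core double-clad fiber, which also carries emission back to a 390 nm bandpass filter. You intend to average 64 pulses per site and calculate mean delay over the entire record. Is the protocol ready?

The excitation crosses another fluorescent material on its way, and anything passing the filter will be treated as signal. The aorta corresponds to the tryptophan or parasites, and the doped core to the uninvited emitter. Its light arrives first, so the aorta will seem to decay too quickly. A 5% contribution would cost about 0.9 ns.

Those other assays may need a new label or readout, but this fiber has a convenient property. It glows mainly at the launch end, and tissue emission trails that burst by a round trip, about 18 ns on your probe. Roughly 1.6 m can suffice to separate them, so keep the fiber and amend the analysis. Minimize light entering the core, record saline, and start a time gate in the valley, preserving the tissue pulse's whole rise. Confirm that saline is flat there, subtract the constant baseline, and use only the gated pulse.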